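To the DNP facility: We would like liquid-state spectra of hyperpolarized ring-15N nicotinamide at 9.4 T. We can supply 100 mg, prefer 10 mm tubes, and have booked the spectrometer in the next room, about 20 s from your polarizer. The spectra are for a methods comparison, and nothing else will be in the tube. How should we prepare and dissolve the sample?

Thank you for mentioning the room. Whenever something short-lived has to be moved, the medium must be chosen for the harshest part of the route. A medium that serves well at the far end can allow nearly total loss on the way.

For your compound, the harsh part is the low field between our magnets. Neutral buffer looks reasonable for a ring pKa of 3.35, yet it can deliver under a thousandth of the polarization and waste your booking. Proton exchange may be responsible, but that hasn't been established.

We suggest transferring at pH 12–13, because the lifetime continues to rise well beyond mild alkalinity. Make the stock as a trehalose glass with 29 mM trityl and 0.5 mM gadolinium. Keep base out of it, or it will hydrolyze to nicotinate. For dissolution, bring ordinary water containing 40 mM Tris, 0.2 g/L EDTA and roughly 0.15 M NaOH, adjusted to pH 13. You should need neither a protective additive nor a magnetic carrier. Skip D2O, which doesn't rescue neutral transfer and can cost lifetime and polarization in base.

Experience varies between facilities, so make the first shot a test. Acquire without neutralizing, look for a peak near 300 ppm, and confirm pH 12–13 in the tube.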